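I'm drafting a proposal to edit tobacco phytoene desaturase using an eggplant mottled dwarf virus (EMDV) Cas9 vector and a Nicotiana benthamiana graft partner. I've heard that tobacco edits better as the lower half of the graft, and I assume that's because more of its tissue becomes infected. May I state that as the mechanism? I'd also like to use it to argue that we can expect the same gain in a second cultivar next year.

You can state the effect, but present the mechanism only as a likely explanation. With this guide, delivered after the union heals, tobacco leaves are edited about three times as much on rootstocks as on scions. Wider infection could produce that gap, but so could a difference in leaf age.

I would write: "We will use tobacco as the rootstock, which roughly triples leaf editing, possibly through more extensive infection."

Don't build a forecast for the second cultivar on that explanation, since the gain isn't established across cultivars. Begin with the same orientation there, and measure leaf indels before committing to its culture budget.

Your design doesn't depend on settling the cause. Graft N. benthamiana onto tobacco, allow seven days of healing, inoculate two scion leaves, and sequence young, symptomatic tobacco leaves about a month later. Edited regenerants turn up at around half the leaf frequency, so a reading of 20% would mean about one edited shoot in ten. Request funds for at least twice the shoots that the leaf reading implies.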